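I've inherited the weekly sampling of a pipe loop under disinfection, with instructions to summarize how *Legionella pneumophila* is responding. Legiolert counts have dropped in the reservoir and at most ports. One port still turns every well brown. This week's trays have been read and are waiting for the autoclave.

I need those trays back. Another bacterium settled in that port could brown every well, week after week, even while the reservoir's positives are real. At BSL-2, I'll draw from randomly chosen large and small positive wells on every tray and run species-specific PCR. If all confirm, I'll report the count with the number checked. Any failure means testing the remaining positives and recalculating from confirmed wells, or calling the tray unquantifiable. Until then, I can't say whether the disinfectant is failing at that port or working anywhere else.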